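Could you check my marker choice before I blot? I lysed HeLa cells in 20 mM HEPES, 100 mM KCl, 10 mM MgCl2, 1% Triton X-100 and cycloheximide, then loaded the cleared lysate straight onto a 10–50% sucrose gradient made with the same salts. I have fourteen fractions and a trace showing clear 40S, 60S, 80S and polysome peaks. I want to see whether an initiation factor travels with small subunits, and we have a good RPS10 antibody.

Go ahead with RPS10. It becomes misleading when lysate is treated with EDTA, which removes magnesium and can strip the protein from the small subunit. Your lysate and gradient both contained 10 mM magnesium with no chelator, so that concern does not apply.

Load an equal proportion of each fraction beside input, and probe for RPS10 and your factor. Expect RPS10 in the 40S, 80S and polysome fractions. Align both blots with the trace, and read a factor peak that coincides with RPS10 at 40S as co-sedimentation with small subunits.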